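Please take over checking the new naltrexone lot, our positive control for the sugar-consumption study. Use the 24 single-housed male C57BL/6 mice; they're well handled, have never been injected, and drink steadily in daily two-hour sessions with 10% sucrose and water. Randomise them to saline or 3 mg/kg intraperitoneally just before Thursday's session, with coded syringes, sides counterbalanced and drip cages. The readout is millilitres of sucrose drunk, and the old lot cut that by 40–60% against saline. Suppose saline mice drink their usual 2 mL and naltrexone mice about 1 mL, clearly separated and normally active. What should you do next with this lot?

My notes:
A fall from 2 mL to about 1 mL is 50%, in the middle of the old lot's range. Before I sign anything, I want to know whether something other than working naltrexone could have given me that number.

These mice have never had a needle, and a first injection just before drinking could put them off the spout. But both groups get the same jab from coded syringes, and the saline animals drank their usual amount. Whatever stress there was left the baseline intact. Stress might add a little opioid tone for the drug to block, but that would still require an active antagonist in the syringe.

The drug level will be falling through the session, since mice clear naltrexone quickly, and they could catch up on drinking towards the end. Still, 3 mg/kg is a substantial dose, drinking tends to be concentrated early, and late recovery would shrink the difference. I have a halving in the full two-hour total, which is the readout we need. With repeated dosing I might worry about receptor upregulation or a learned aversion to sucrose, but neither has had a chance to develop before a first dose.

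Could they simply be too unwell or sleepy to drink? Normal activity argues against sedation. It doesn't exclude mild nausea, though that question applies equally to the old lot, and my job is to check that this one performs comparably. Leakage and side preference are covered by the drip cages and counterbalancing, and neither would plausibly produce a clean 1 mL gap between randomised groups of twelve. This single dose won't establish identical chemical potency, but nobody needs that from a positive control used under these conditions.

I'm confident the lot does its job. I'll record it as passed, with the lot number and Thursday's group results, and release it for the sugar-consumption study at 3 mg/kg. It needs no further testing.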